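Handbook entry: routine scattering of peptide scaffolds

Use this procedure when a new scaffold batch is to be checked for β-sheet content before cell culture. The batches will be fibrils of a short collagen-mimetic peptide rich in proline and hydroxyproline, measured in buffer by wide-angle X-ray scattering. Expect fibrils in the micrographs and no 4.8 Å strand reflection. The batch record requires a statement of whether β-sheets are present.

The usual approach reads a missing 4.8 Å peak as no β-sheets, which can misclassify fibrils of short sheet-forming peptides, such as some semenogelin I fragments.

1. Note the composition. This backbone is rich in proline and hydroxyproline and cannot form the β-sheet hydrogen-bond pattern, so that concern does not apply.

2. Measure with fibrils in the beam and subtract buffer, so that the curve represents the scaffold.

3. Inspect q ≈ 1.31 Å⁻¹, where the strand reflection would fall. With no peak there, record no β-sheets and proceed without an infrared check.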